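Anyone running protein blots would assume that antibodies from two companies, marking the same band, have identified it. My reading says otherwise. Both can mark the wrong protein, probably because they recognise overlapping regions and cross-react alike. I take from this that separate tests are only as independent as the things they rely on.

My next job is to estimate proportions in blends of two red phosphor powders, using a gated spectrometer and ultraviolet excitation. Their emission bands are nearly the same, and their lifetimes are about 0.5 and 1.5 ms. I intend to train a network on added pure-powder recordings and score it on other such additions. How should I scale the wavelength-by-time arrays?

Both datasets would rely on addition imitating blending, so they would agree even if it doesn't. They are my two antibodies. With dissolved dyes, scaling the entire array can cause large biases, probably because the network learns minor spectral differences that real mixtures alter. I can only suspect this for powders, but I might overstate either phosphor with great confidence.

Unlike the blot, this calls for changing the input too. I'll add the references first, mask dim channels consistently, and divide each remaining channel's decay by its peak, keeping several milliseconds of decay. Real blends will get identical processing. Then I'll compare this with whole-array scaling on weighed blends, where it should give smaller errors if my suspicion is right.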